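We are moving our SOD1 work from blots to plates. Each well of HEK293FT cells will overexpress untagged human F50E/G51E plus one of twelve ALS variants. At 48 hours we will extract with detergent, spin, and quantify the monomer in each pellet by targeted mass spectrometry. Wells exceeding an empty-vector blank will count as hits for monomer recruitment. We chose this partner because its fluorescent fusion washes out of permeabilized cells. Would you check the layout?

Change the reference wells, or nearly everything could score as a hit. Under these conditions, untagged F50E/G51E becomes roughly as insoluble as A4V with no disease variant present. The spectrometer identifies the pelleted protein but cannot say why it pelleted. Your washout test offers no protection, because it measures retention of a different construct under a different treatment.

1. Run a pilot plate with the monomer, wild type and A4V each expressed separately, using your planned expression level and extraction.
2. Measure supernatants too, and calculate pellet divided by supernatant for every well.
3. Keep simple hit calling only if the monomer falls near wild type. Less plasmid is worth trying, although it is an unproven remedy.
4. Otherwise, compare ratios with and without each variant at 24 and 48 hours. Avoid subtracting one blank across the plate, since co-expression can change the solubility of both proteins.

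Even a reproducible shift shows only that the proteins influence each other. Follow it up by imaging retention in inclusions, with the tags in both arrangements.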